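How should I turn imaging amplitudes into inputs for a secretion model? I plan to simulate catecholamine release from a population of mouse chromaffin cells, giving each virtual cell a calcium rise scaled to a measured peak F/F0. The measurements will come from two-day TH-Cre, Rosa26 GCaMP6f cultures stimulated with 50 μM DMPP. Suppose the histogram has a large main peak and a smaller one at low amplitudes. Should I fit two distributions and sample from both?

First see whether the low peak consists of cells that were faint at rest. This driver labels chromaffin cells patchily, and barely visible ones yield a DMPP F/F0 some seven or eight times lower than bright ones. Their rise time and width look normal, so filtering by shape won't find them. Your model would turn them into poor secretors, although their calcium rise may or may not be smaller.

Split the recordings by basal fluorescence at matched settings, and give each group's count, amplitude and kinetics. Before modeling a second population, image both groups in one dish with DMPP, followed by ionomycin and high calcium. Remove the reporter-negative cell signal from every measurement. If faint cells have a much lower ceiling but reach a comparable fraction of it with DMPP, the evidence favors weak expression.

For new input data, choose Sox10-Cre (Jax 25807), which labels the whole chromaffin population and gives consistently large responses. Until then, fit the bright group and state that the model represents those cells.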